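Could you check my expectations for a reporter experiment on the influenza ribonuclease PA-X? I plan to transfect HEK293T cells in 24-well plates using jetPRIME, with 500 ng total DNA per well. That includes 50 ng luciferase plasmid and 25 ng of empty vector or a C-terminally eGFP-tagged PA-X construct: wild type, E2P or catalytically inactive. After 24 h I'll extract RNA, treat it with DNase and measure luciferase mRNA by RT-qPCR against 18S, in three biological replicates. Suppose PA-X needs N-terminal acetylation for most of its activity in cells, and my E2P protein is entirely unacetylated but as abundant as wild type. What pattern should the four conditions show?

PA-X degrades RNA polymerase II transcripts, including luciferase mRNA from a co-transfected plasmid, while largely sparing 18S rRNA, which is made by polymerase I. That makes 18S a suitable reference. Because the plasmids mostly enter the same cells, untransfected cells won't mask the depletion, and 24 hours is ample time for it to develop.

The eGFP tag is about as large as PA-X itself, so it is reasonable to ask whether it could distort the result. To change the pattern, it would have to nearly inactivate wild type or affect the variants differently. The nuclease domain and acetylation site are in the N-terminal part of the protein, and a C-terminal fusion leaves the N terminus free for processing. All three constructs also carry the same tag. It might shift the absolute strength of shutoff somewhat, but it is unlikely to change the order.

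Empty vector therefore sets your baseline, and the catalytically inactive construct should sit close to it. Wild type should lower luciferase mRNA strongly, as a rough estimate by severalfold or more. On your assumptions, E2P is present at the normal level but lacks the modification needed for most of its activity, so it should deplete the reporter much less. Its active site is still intact, so some depletion may remain. The exact amount is hard to predict because mRNA abundance does not fall linearly with nuclease activity.

For remaining luciferase mRNA, expect empty vector ≈ catalytically inactive ≥ E2P > wild type. Wild type should be clearly lowest, with E2P restored much of the way towards the two controls.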